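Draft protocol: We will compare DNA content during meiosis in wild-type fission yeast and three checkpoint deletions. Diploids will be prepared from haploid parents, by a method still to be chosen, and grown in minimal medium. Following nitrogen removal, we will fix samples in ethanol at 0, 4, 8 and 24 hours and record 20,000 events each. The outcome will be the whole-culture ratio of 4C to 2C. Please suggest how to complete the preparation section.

Comments: The blank step determines who gets counted in that ratio. If a preparation guarantees less than the process requires, it admits cells that follow other paths, and a bulk readout assigns their behavior to the genotype under test.

The customary choice, crossing ordinary h⁺ and h⁻ strains and selecting ade6 complementation, has this weakness. It yields diploids, but some express a single mating type and others mate, probably because switching persists at mat1. Those with one type should add to your denominator, and mated or clumped cells can add to your numerator. The ratio could err either way, giving a checkpoint gene a replication role that it lacks or hiding one that it has. I suggest this wording:

1. Use prototrophic mat1-P and mat1-M parents, both carrying H1Δ17 to prevent switching, with natMX linked to one allele and hphMX to the other.
2. Place each checkpoint deletion in both parents under a third marker.
3. Mate on malt extract agar. Next day, streak onto yeast extract agar containing both antibiotics.
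4. Inoculate fresh double-resistant colonies at OD600 0.025 into minimal sporulation liquid with nitrogen and no amino acids. Grow overnight to 0.3–0.5.
5. Wash three times in nitrogen-free medium, resuspend at 0.5, and begin sampling.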